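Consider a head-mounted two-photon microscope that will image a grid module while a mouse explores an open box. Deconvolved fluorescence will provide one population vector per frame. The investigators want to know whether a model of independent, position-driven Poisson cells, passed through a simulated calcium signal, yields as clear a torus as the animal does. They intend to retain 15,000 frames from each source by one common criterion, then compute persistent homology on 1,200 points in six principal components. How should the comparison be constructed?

A quick ranking could credit the model, or the mouse, with an advantage that belongs to the choice of frames.

Each frame is a noisy measurement of population firing. The barcode sees only retained frames, so its score is Q(D, S), a function of dataset D and selection S. The measured gap is

G(S) = Q(recording, S) − Q(model, S).

Let d(D) = Q(D, most active) − Q(D, random). Subtraction gives

G(most active) − G(random) = d(recording) − d(model).

A common criterion therefore cancels only if both datasets respond equally. For spikes from rat grid cells in open fields, d is large and positive. For non-oscillating Poisson cells it is negative. The two effects add, and can reverse the ranking. Calcium imaging in mice could alter either term, so both need measuring.

Take one session and its matched simulation. Select the 15,000 most active frames and a few random sets of 15,000, and process them all alike. Calculate Q separately for H1 and H2 by comparison with an ideal torus, accepting a torus only when both match well. Then see whether the ranking or verdict changes beyond the variation across random sets. If so, a reasonable remedy to attempt first is to make both selections the main analysis for all datasets, with approximately 20 draws and simulation runs.

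The model side also needs a version with positive d. In simulated spikes, shared oscillations provide this, while higher rates alone do not, and they improve agreement with recordings on the most active vectors. Define

m(t) = max[0, Σ A(f) cos(2πft)],

using 200 frequencies spaced logarithmically over 1–50 Hz. Set A(f) = 0.25/√f, with 0.5/√f at 4 Hz and 0.8/√f at 8 Hz. Multiply every rate by m(t), rescale to preserve its mean, and generate spikes and fluorescence.

The investigators should retain one selection and note the check if their conclusion is stable, and otherwise report both gaps without rejecting a torus on either alone.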